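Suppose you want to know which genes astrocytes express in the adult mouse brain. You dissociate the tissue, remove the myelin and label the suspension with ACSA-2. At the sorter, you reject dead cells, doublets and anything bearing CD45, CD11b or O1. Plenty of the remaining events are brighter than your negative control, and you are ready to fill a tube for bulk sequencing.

Take them all, and you will sequence neuronal and endothelial RNA too. You may object that adult neurons mostly die during preparation. They do, but a fragment can hold RNA without having a nucleus for your viability dye to stain. Both unwanted signals travel with the ACSA-2-intermediate events. So plot the intermediate and high populations on forward versus side scatter, use their different profiles to set your boundary, and keep only the high population. Both signals should become very low. The evidence is limited, so check Snap25 and Pecam1 by qPCR.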